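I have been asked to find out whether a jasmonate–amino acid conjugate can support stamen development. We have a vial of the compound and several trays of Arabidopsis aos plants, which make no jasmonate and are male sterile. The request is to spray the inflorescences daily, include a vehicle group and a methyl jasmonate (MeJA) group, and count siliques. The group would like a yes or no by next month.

A quick "no" from this design could condemn an active compound. Even JA-Ile, the established hormone, gives almost no siliques when sprayed. Free jasmonic acid does poorly, while volatile MeJA works reliably. Conjugates probably struggle to reach anthers in closed buds, so MeJA only tells me that the plants can be rescued.

The evidence for this is limited, so I will pilot it. At least six plants per group will get two weeks of daily 0.1% Tween-20 vehicle, 500 µM JA-Ile or 440 µM MeJA, with the last housed separately. If JA-Ile fails, as I expect, I will try application inside buds or COI1–JAZ binding with several JAZ proteins. Neither is a proven fix. Measuring compounds in whole flowers won't help, because that cannot place them in responsive anthers.

Only when JA-Ile rescues reproducibly will I apply the candidate identically, beside all three controls, scoring responding plants and siliques per plant. I will add aos gh3.10 jar1 plants to check whether rescue depends on conversion to JA-Ile. If both conjugates fail, my answer is "inconclusive."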